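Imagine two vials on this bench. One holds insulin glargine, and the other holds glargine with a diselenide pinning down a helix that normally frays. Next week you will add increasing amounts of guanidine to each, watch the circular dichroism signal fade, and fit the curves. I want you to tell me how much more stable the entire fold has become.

Notice that the bridge sits on a fraying helix. With this modification, your two-state fit promises about fivefold slower hydrogen exchange, and the most sheltered core amide barely budges. Does the fit overstate the gain, or do partial openings hide it from exchange? We don't know yet.

So measure exchange by NMR too, for both vials, matching your titrations' buffer, pH and temperature and minimizing dimers. Divide that amide's parent rate by its variant rate, take the natural logarithm, and multiply by RT. Give me both energies, and claim a global gain only if they agree.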